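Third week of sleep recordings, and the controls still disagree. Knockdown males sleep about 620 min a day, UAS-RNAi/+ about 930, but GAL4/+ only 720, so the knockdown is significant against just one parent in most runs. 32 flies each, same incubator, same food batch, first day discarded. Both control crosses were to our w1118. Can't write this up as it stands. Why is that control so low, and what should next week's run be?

My best bet is the driver stock's genetic background, since one cross to w1118 replaces only half of it. If the mothers were GAL4, their sons also carry that stock's X. Alternatively, the insertion or GAL4 itself reduces sleep.

Next week, run whatever age-matched males you have of the driver stock, w1118 and both controls, to see which control departs from baseline. Meanwhile, set up reciprocal driver crosses to w1118, where a difference implicates the X or a maternal effect. Also cross the driver to a control hairpin in your RNAi's background, which is your fairest comparison. These will be ready in two weeks.

Start backcrossing both lines to your w1118 for five or six generations. If GAL4/+ stays low afterwards, blame the transgene and use an independent driver. If yours uses the target gene's own enhancer, that fragment might itself affect behaviour, so choose a driver from an unrelated gene and test it alone first.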